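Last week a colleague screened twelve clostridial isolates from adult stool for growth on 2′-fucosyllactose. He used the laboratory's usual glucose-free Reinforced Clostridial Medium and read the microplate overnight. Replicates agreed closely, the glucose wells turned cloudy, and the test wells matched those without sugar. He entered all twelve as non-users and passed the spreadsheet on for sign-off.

Repeat the screen in yeast-Casitone medium alongside the original, and measure whether the sugar disappears. Allow 48 hours, keep separate controls for each medium, and compare supernatants with uninoculated broth by thin-layer chromatography. Count loss with extra growth or fermentation as use.

His broth can mask this ability in at least one Clostridium species, and neither tight replicates nor cloudy glucose wells would expose that. The entries should currently read "undetermined".

If a persistent negative carries a GH95 fucosidase, check for predicted secretion and a fucosyllactose transporter. Either makes another medium worth trying.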